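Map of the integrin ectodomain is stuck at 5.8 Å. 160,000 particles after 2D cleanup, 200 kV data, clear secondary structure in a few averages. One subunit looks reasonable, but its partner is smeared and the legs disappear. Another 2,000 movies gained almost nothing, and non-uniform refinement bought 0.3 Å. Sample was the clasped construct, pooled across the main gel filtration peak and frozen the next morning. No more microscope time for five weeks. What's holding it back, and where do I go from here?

My best bet is conformational heterogeneity. Integrins flex at the knees and headpiece even when clasped, so alignment locks onto the most rigid part and blurs the rest. The negligible gain from extra movies fits that. Preferred orientation or damage at the air-water interface comes next, followed by a mixed population from pooling the whole peak.

1. Check the viewing directions and directional FSC first, since that takes minutes. Streaking along one axis suggests orientation bias, so rebalance the views and repick with Topaz to recover rare ones. Good coverage with local blurring points to motion or a missing partner.

2. Run ab initio reconstruction with three or four classes, then heterogeneous refinement. Start from a generous particle selection, since strict 2D cleanup discards rare views. Look for bent, extended and incomplete molecules, and refine each separately.

3. Locally refine the best class with a soft mask around the alpha propeller and beta I domain together, including neighbouring domains if the signal is too weak. Then try 3D variability or classification without alignment at 8 to 10 Å. A partner that changes position is flexible, while one that vanishes suggests dissociation or damage. A better headpiece is realistic, but the legs may never resolve.

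4. Meanwhile, examine individual gel filtration fractions by reducing and non-reducing SDS-PAGE, plus mass photometry or negative stain if available. Check for equal subunits and an intact clasp, and compare fresh with overnight material. Intact dimers in solution but broken ones in ice implicate freezing.

5. For the next session, freeze the best fraction straight off the column. Use about 1 mM each of calcium and magnesium to favour the bent, closed state, and add a conformation-specific Fab if one exists, as it can both stabilise the molecule and help alignment.

If views are limited, try a little detergent with more concentrated protein, or collect at 30° tilt. I'd also start a headpiece-only construct now as a fallback, provided your question doesn't depend on the legs.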